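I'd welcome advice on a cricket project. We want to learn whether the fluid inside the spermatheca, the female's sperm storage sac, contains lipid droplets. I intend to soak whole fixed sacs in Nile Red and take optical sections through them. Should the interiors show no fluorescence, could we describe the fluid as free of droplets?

Open some sacs first. Male accessory glands of *Drosophila willistoni* contain globules that the lipid dye LipidTox barely reveals until the gland is punctured. That isn't established for crickets or Nile Red, but the same behaviour would hide your droplets.

Stain a few nicked and whole sacs together with a tissue you know stains with Nile Red. Confirm by transmitted light that the nicked sacs keep their contents, and test any that look negative by applying a second lipid dye to fresh opened sacs. Until then, report a dark interior as unresolved.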